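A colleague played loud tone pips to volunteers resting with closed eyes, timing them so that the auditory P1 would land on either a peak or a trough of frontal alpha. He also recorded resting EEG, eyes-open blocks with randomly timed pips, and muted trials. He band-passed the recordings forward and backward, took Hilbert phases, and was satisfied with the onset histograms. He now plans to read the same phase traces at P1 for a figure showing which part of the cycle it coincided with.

The figure needs phases computed without any samples later than the moment being measured. His filter mixes in roughly 200 ms of surrounding signal, including later evoked activity. Conditions that are opposite at onset can consequently appear only a few tens of degrees apart at P1. Good onset histograms do not exclude this, and it would not mean that targeting failed.

The likely mechanism is vector addition. Where ongoing and evoked activity oppose, amplitude shrinks while phase holds, until the evoked part dominates and phase swings. The trough condition is most exposed.

I recommend these steps.

1. Find each volunteer's alpha frequency f in the eyes-closed spectrum after removing the 1/f trend. Take P1 latency L, in seconds, from the eyes-open random pips.
2. Confirm that onset targets equal (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°.
3. Apply the endpoint-corrected Hilbert transform to raw windows ending at onset and at L. Fourier transform each, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass spanning 0.75f to 1.25f, invert, and take the last sample's angle.
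4. Assess targeting at onset by averaging exp(i × (measured − target)) in radians. The angle is bias and the length is consistency. Around 10° and 0.9 are attainable, though reusing the triggering algorithm flatters both.
5. Report the causal P1 phases, which should be nearly opposite.
6. Plot both estimates over time, looking for an amplitude dip and phase swing in one condition. Add the average random-pip response to muted trials and run both pipelines. Zero-phase convergence there requires no phase reset.

Because causal filters lag, the caption should say that these phases show where the earlier rhythm was heading. They cannot exclude real resetting. Expect less discrepancy in volunteers whose evoked responses are small relative to alpha.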